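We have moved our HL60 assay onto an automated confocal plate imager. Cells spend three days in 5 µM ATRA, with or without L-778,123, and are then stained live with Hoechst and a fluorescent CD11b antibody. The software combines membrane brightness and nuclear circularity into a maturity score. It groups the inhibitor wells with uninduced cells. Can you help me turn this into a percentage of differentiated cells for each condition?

Hold off on that percentage, because this compound affects both inputs to your score. Antibody on intact cells sees only exported CD11b, whether you use a microscope or a cytometer. L-778,123 reduces that signal, probably through prenylation-dependent transport, and also keeps nuclei round in differentiating cells.

Prepare a companion plate containing medium alone, inhibitor alone, ATRA with vehicle, and the combination. Lyse it on Day 3 for ITGAM, ITGB2 and JAML RT-qPCR. After checking reference stability, take ΔCt as target minus reference, and calculate fold change as 2^(untreated ΔCt − sample ΔCt). If the combination follows ATRA and rises well above the first two conditions, the differentiation program is active despite your score. Reserve "blocked" for living cells that fail to induce the panel.

Bulk RNA gives neither a cell percentage nor proof of function. In extra wells of both ATRA conditions, rinse away both agents after 24 hours, then image and assay respiratory burst on Day 3. Look for bright rims and an active burst despite round nuclei, and report CD11b positivity separately from circularity.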